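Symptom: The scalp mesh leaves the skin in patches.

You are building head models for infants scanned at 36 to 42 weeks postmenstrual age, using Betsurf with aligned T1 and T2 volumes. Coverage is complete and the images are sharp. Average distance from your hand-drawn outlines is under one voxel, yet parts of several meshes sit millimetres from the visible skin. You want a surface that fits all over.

Suspect the T2 input, which can enlarge local errors throughout this age range while the mean still looks acceptable. Rerun without it, but expect some large misses to remain. To reduce those, threshold T1 where w0 × w1 × (m0 − m1)² peaks, w being the fraction of voxels and m their mean intensity on each side. Fill the mask in every plane and take its outermost voxel layer. Gains may vary by scanner, so score both new surfaces against your outlines. If their means are comparable, choose the lower 95th-percentile and maximum distances.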